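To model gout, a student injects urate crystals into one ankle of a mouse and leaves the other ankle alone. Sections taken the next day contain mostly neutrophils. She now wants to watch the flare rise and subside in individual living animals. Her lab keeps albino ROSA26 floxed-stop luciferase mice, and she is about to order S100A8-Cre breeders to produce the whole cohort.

**1. What should decide which breeders she orders?**

She should decide by how well an inflamed ankle stands out in a living mouse. A specific driver and plentiful target cells do not ensure that. In neutrophil-rich uveitis, S100A8-Cre can fail to distinguish the two sides, possibly because skin also emits light, and the broader LysM-Cre is the better choice. An ankle lies beside bare paw skin, so the same risk is plausible. The evidence is slight even for eyes and may not carry over to joints. She should pilot LysM-Cre, ideally alongside S100A8-Cre, before committing.

**2. How should she collect and express the signal?**

She first images untreated mice and excludes those whose ankle signal falls over two standard deviations from the mean for their genotype. Using aliquots of one luciferin batch, she injects ten minutes before each session and shields the toes and tail. She averages three or four exposures, beginning at three minutes and adjusting to the brightness. She then measures both ankles and a fixed patch of distant fur and calculates:

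D = (injected ankle flux − opposite ankle flux) / fur flux.

Background can change severalfold from one day to another. A simple fold increase over baseline would attribute that change to gout, whereas D uses references recorded at the same moment.

**3. How will she know whether a line works?**

D should exceed both its baseline and the values after saline injection, and it should rise and fall with the infiltrate measured by flow cytometry. Histology should confirm arthritis. If an arthritic ankle looks like its partner, she should image both again after euthanasia with the skin removed. Contrast that emerges only then suggests that overlying tissue hid the signal. Even a successful line gives relative values and cannot separate the joint from adjacent soft tissue. With LysM-Cre, she also needs a separate measurement of the neutrophil fraction.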